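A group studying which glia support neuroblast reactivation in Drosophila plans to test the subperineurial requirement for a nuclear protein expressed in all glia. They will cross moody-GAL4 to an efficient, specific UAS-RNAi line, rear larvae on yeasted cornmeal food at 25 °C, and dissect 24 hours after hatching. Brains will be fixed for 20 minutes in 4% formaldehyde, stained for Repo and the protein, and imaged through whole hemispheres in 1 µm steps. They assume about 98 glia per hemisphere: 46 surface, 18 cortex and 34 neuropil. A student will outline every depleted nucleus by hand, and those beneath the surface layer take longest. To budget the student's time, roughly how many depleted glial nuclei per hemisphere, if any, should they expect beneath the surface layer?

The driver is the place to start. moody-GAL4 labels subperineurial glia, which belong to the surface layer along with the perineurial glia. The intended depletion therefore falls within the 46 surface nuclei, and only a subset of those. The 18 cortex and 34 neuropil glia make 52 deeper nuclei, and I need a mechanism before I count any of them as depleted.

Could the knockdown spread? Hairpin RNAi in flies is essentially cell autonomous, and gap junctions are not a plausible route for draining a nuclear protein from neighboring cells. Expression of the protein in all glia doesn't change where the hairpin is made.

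The whole estimate therefore rests on the driver being silent in those 52 cells, and so far I have only assumed that. The specificity of the RNAi line is no reassurance, since it concerns which transcript is cut and says nothing about which cells do the cutting. The plan includes no map of GAL4 activity in a brain this young, so it supports neither zero nor any other number.

What fills the gap is an observed property of the driver, which nothing in the plan would let me predict. At this stage its brain expression extends to just under half of the neuropil glia, the group comprising ensheathing glia and astrocytes, although cortex glia stay negative. Applied to their 34 neuropil glia, that comes to about 15 cells.

I would allow time for about 15 depleted nuclei per hemisphere beneath the surface, and tell the student to expect them along the neuropil border. This is a working figure for this age and region only. To confirm it, I would image a nuclear reporter under the same driver with Repo in a few identically reared larvae, which would also help distinguish real targets from nuclei that merely look faint at depth.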